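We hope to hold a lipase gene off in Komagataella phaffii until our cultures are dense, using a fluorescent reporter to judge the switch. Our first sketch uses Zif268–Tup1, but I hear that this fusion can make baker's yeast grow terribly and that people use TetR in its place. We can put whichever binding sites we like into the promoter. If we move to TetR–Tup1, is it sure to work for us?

No, although it is a sensible first candidate. In Saccharomyces cerevisiae, Zif268–Tup1 can severely stunt growth at moderate expression, in all likelihood through repression of growth genes at accidental binding sites. In that species, TetR–Tup1 gives normal colonies and strongly represses a promoter containing tet operators. For Komagataella, treat both the harm and the cure as expectations to check.

Transform your final strain in parallel with empty vector, Zif268–Tup1, a version of it that cannot bind DNA, and TetR–Tup1. Compare colony sizes at three days. If only the binding-competent Zif268 fusion gives tiny colonies, that points to its DNA binding as the trouble.

Next, give each candidate a reporter carrying its own binding sites and measure individual cells against the same reporter with empty vector. An average can conceal a fraction that stays on. For the TetR version, also confirm that tetracycline turns the whole population back on, since your process needs that release.

Commit to TetR–Tup1 if your cells grow normally, nearly all are repressed, and tetracycline restores expression.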